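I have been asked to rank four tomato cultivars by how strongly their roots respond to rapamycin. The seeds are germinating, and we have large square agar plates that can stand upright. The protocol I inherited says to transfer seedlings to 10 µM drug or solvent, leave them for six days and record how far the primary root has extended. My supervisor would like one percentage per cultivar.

Before I reduce this to a percentage, I need to know on which days the drug works. In wild-type Arabidopsis on agar, its effect can disappear in a day or two, possibly as it comes out of solution. That rests on little evidence, and tomato may differ. If it happens here, though, four or five days of normal growth would squeeze my cultivars together and leave me ranking mostly noise.

So I will run a pilot, dotting each tip's position on the plate at transfer and daily afterwards. I will trace between dots and divide each cultivar's mean treated extension by its own mean solvent extension for that same day. This also allows for cultivars that are naturally fast or accelerate with age.

If the ratios drift back to 1, I will pick one early period for all four and report 100 × (1 − treated growth / control growth) within it. If they stay low, totals will serve. I won't raise the dose, since that may only add precipitate.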